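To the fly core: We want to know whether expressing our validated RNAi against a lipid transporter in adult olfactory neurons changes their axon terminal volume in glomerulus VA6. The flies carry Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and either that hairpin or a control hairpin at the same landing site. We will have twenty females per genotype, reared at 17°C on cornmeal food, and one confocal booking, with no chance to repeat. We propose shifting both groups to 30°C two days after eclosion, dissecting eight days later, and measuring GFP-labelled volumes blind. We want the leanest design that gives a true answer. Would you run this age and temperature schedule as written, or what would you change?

Followed from egg to dissection, these groups share the driver, reporter, landing site, sex, food and temperature history. Both carry the same number of UAS constructs, so unequal competition for GAL4 is not a persuasive source of different labelling. Warming may itself alter terminal volume, but the control hairpin experiences that too, and eight days at 30°C is an ordinary induction for young females.

The more serious question is whether knockdown could disturb wiring. Rearing at 17°C keeps GAL80ts repression strong, and Or82a-driven expression begins late in pupal life, after the axons have found their glomerulus. Glomeruli do continue maturing after eclosion, and cool rearing slows that process. However, relief of repression, hairpin accumulation and protein loss all add time beyond the two-day wait. Your question concerns expression in adults, which this schedule delivers without a longer hold.

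GFP is induced alongside the hairpin, so inadequate labelling could in principle compromise both groups. Eight days is ample for this membrane marker to fill the terminals, and it is a reasonable interval for a validated RNAi to act. Extending it would add heat exposure and ageing for no identified benefit. Twenty females per genotype, measured blind in one session, should resolve a moderate change even after a few dissection losses.

Run the schedule as written: rear at 17°C, shift both groups to 30°C two days after eclosion, dissect eight days later, and measure blind. I am reasonably confident that this will give a fair test of adult knockdown within your single booking.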